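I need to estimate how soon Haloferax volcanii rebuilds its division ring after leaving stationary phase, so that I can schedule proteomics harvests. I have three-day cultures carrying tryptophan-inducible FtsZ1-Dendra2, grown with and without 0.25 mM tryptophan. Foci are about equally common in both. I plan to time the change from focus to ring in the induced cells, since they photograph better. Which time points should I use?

Base the schedule on the uninduced culture. Equally common foci can be different structures: leakage gives several small spots, while continuous induction gives one about tenfold brighter that often persists and is probably aggregated. Timing its disappearance could make your harvests late.

Dilute both cultures into their respective media and image at 0, 6, 12 and 18 hours with common, unsaturated settings. Record spot number, size and intensity, counting rings separately. Expect uninduced rings by about six hours and spot clearance by twelve. Those timings have limited support, so confirm and refine them before harvesting.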